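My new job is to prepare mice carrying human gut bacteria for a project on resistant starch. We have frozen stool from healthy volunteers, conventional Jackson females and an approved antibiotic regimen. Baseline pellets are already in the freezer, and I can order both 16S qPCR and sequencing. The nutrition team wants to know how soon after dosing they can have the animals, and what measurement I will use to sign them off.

The usual first thought is to gavage, wait for total 16S copies to recover and hand the mice over. But load comes back within days of stopping antibiotics even without an inoculum, so I could be signing off mice full of their own bacteria.

The fast route is closed to me. A depleted Jackson mouse caged with a Taconic donor looks donor-like in about a day, but frozen human stool requires gavage, which takes about a week even with mouse faeces or caecal contents.

I will dose on two consecutive days, wait at least seven more and sequence. I will look for variants that distinguish each volunteer's stool from our baseline pellets, check that few native variants remain, and compare unweighted UniFrac distances to the inoculum, untreated mice and antibiotics-only mice.

That week is borrowed from transfers between mice, so I need a four-week pilot before promising dates. Even two mouse colonies can accept each other's microbes unequally after antibiotics, with gavage succeeding one way and failing the other, and co-housing is not known to cure that. Every donor-to-recipient direction we use will need its own check.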